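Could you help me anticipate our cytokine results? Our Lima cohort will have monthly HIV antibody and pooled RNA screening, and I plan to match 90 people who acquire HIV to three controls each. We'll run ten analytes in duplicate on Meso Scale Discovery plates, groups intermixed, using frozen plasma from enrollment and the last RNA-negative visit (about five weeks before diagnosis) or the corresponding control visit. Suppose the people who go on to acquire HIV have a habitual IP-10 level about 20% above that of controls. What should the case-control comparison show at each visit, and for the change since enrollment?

If this study gave a misleading answer despite good duplicates and balanced plates, I would look first at the label "RNA-negative". HIV is undetectable for roughly the first ten days, so with five weeks between visits, perhaps a quarter to a third of your cases could already be infected at their last negative draw. IP-10 rises strongly in acute infection, and no plate control would distinguish that rise from a pre-existing difference.

What matters, though, is how many would already have raised plasma IP-10. During the eclipse phase, infection is small and largely confined to tissue, and the systemic IP-10 surge comes as viremia climbs, generally after RNA becomes detectable. Pooling raises the detection limit, but viral load doubles in less than a day, so it adds only a few days, at low viral loads. To inflate the case geometric mean by another 10%, about twelve of your 90 cases would need doubled IP-10. I would expect a few at most, shifting the mean by roughly a few percent. Individual RNA testing of those samples would identify any that pooling missed, and the enrollment comparison gives you a further check, since hidden infection would add a difference only at the later visit.

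You should therefore see IP-10 about 20% higher in cases at both enrollment and the last negative visit, with essentially no case-control difference in fold change since enrollment. That flat result is what a habitual difference predicts, and it would not count against the association. Analyze log concentrations with the matching retained. Assuming a rough standard deviation of 0.5 to 0.6 in natural log units, each visit's ratio would have a 95% interval of about 1.05 to 1.37, so it could miss significance after correction for ten analytes. Averaging each person's two visits will estimate the habitual difference more precisely.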